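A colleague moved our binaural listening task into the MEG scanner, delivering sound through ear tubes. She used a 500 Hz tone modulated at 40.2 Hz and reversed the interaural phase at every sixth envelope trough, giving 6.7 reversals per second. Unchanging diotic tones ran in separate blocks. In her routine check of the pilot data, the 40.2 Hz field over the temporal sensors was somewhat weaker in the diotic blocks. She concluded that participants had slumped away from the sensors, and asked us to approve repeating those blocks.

A periodic response that is not sinusoidal has energy at multiples of its repetition rate, whether electrodes or magnetic sensors record it. Here, the sixth multiple of 6.7 Hz is exactly 40.2 Hz, and no epoch length can separate it from the envelope response. For envelope amplitude A, harmonic amplitude H and relative phase φ, the bin reads sqrt(A² + H² + 2AH cos φ).

Her diotic blocks may therefore be fine, with the switching blocks reading high. The brief suppression that can follow a lone phase change is no reason to expect a lower peak under regular switching. She should check her head position records and revise the pilot as follows.

1. Above all, raise the modulation to 80.4 Hz and reverse at every twelfth trough. Switching harmonics should be faint that high, making the envelope response a safer quality check. Confirm that it is measurable, since MEG is less sensitive to the deeper sources that contribute at this rate.
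2. Interleave the conditions, and give the diotic tones equally large phase jumps, identical in both ears, to match monaural disruption.
3. Make each epoch a whole number of switching cycles, and average complex spectra before taking magnitudes.
4. Plot the entire harmonic series for both conditions. Look especially at 33.5 and 46.9 Hz in the old data, and 73.7 and 87.1 Hz in the new.
5. Compare those peaks with the difference in envelope amplitude between conditions. A peak that looks trivial beside the whole response may match the entire discrepancy. Do not subtract magnitudes, because the contribution depends on phase.
6. If the sizes are similar, estimate envelope encoding from diotic trials, and assess quality from nonharmonic bins and artifact rejection rates.

Neighboring peaks could also reflect periodic modulation of the envelope response, so they do not prove the explanation. The expectation of an increase rests on limited mastoid EEG evidence, and the direction could differ at her sensors.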